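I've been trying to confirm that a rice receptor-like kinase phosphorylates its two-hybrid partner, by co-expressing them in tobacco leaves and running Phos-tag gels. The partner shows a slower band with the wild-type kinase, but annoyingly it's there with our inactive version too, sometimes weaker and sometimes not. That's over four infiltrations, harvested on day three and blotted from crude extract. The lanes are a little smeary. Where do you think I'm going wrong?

Most likely a tobacco kinase is phosphorylating your partner, so the shift appears whether or not yours is active. The control you need is the partner expressed without your kinase.

Infiltrate partner plus empty vector, wild type or inactive kinase as patches on the same leaf, on three plants, with each strain at an OD600 of about 0.3. Harvest at 36 to 48 hours, when there is less stress signalling. Immunoprecipitate the partner, wash away any phosphatase inhibitors and treat half with lambda phosphatase for 30 minutes at 30°C. Blot for the kinase too, since uneven expression could explain the variation.

1. If the partner shifts alone and phosphatase removes the band, host kinases are responsible. Your kinase may still add sites, so compare wild-type and inactive samples by mass spectrometry, then mutate the sites that increase.
2. If the shift needs your kinase but either version works, the mutant may recruit an active tobacco co-receptor or retain some activity, as lysine-to-arginine mutants can. Test its autophosphorylation using bacterially expressed protein, and change the catalytic aspartate to asparagine if it is active.
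3. If the band survives phosphatase, suspect another modification or processing, especially if it also appears on an ordinary gel. Include a known phosphoprotein to show that the phosphatase worked.

The smearing probably comes from the crude extract, because Phos-tag is sensitive to EDTA, salt and leaf contaminants. Extract without EDTA, with protease and phosphatase inhibitors, and load immunoprecipitated or methanol/chloroform-precipitated protein. Start with 25 to 50 µM Phos-tag in a 7.5% gel, keep prestained ladder away from samples, and soak the gel in transfer buffer with 10 mM EDTA, then without, before blotting.

Even a clean result in leaves won't prove direct phosphorylation. For that, or if the background persists, purify the cytoplasmic domain and partner from E. coli and assay them with ATP, alongside the inactive version.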